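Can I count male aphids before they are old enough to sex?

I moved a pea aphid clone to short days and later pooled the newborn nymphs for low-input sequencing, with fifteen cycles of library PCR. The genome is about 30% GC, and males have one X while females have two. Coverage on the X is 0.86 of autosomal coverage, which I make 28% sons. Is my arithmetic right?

It is right only if daughters alone would give 1.00, so find that out first.

Sequence replicate batches of asexual females from your long-day stock. Keep the input mass, enzyme, fifteen cycles, instrument and read filters unchanged. Call their X:autosome ratio b. Provided each nymph supplies similar DNA, the fraction of sons is 2(1 − 0.86/b). Should the females also give 0.86, you have no evidence of sons at all.

The reason is that amplification can shortchange the most AT-rich sequence, and extra reads won't repair the imbalance. In the nematode Strongyloides ratti, XX animals can give a ratio near 0.7, apparently because their X is roughly two points lower in GC than their autosomes.

Don't borrow that number for aphids. Your genome is less extreme, and experience varies between labs, so your controls may show little effect. Compare GC across your chromosomes and plot autosomal depth against GC to see what to expect. An AT-richer X tends to exaggerate the number of sons, while a GC-richer X could conceal some.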